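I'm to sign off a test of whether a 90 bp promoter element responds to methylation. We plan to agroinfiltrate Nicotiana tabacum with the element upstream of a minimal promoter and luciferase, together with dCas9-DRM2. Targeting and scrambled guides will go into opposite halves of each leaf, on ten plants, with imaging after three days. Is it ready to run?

Leaf-to-leaf variation is the usual objection, but the paired halves take care of that. What bothers me is that we only add something the tissue can produce. If the control is already supplied, even an essential input looks idle. Malaria parasites seem to release male gametes without glucose, for instance, because the serum in "glucose-free" medium provides enough.

Tobacco could be our serum. In its relative N. benthamiana, the leaf probably methylates some incoming reporters, leaving DRM2 little to do. For tobacco that's just a suspicion, but we risk calling a responsive element insensitive.

So the plan needs a demethylase, which can reveal what added methylation misses. I'll include dCas9-TET1, dead TET1 and dCas9 alone, each with central, terminal and scrambled guides run separately. Bisulfite sequencing of the reporter should settle the baseline. If it's saturated, I'll move the addition test into methylation-free budding yeast.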